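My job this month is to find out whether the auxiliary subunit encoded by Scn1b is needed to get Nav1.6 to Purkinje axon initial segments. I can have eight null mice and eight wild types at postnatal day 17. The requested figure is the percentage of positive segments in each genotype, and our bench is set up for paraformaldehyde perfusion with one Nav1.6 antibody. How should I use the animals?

The natural first move is to perfuse all sixteen as usual and read any drop in the percentage as failed targeting. But a drop seen in paraformaldehyde can be absent with another protocol. At this age, glyoxal and a suitable antibody show Nav1.6 at nearly every Purkinje segment in nulls as well as wild types. One stain could have me reporting that the channel never arrives where it is actually present.

I'll therefore assign four mice of each genotype to paraformaldehyde and four to glyoxal. Sections from every brain will get our antibody or a second Nav1.6 antibody, and I'll try glyoxal with the second one first.

The glyoxal perfusate will contain 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and will double as the overnight postfix. After successive nights in 10% and 30% sucrose, I'll freeze the brains and take 20 µm sections. I'll rehydrate these in 0.05 M phosphate buffer, then block for two hours or more with 10% normal goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer. Next come overnight primaries at room temperature, three ten-minute washes, two hours of secondaries and three more ten-minute washes.

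I need to find segments the same way on every slide. Ankyrin-G can make the granule layer busy, so I'll co-stain for Kv1.2 and look inside the basket cell pinceaux, once I've seen that both genotypes have them.

With the files coded, I'll calculate a positive fraction and a mean segment intensity for each mouse, keeping images below saturation. Equal percentages won't establish equal amounts. They won't establish normal function either, as null Purkinje cells have diminished transient and resurgent sodium currents. Anything I say about function will need recordings.

I'll believe a lower fraction only if it recurs with a second protocol that labels nearly all wild-type segments. If the fractions level out and nulls stay dim, I'll write that Nav1.6 reaches the segment with reduced signal.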